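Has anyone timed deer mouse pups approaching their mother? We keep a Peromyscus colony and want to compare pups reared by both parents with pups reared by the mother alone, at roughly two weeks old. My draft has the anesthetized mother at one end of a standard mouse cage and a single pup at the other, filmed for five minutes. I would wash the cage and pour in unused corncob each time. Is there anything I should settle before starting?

Find out whether your pups will move on that floor. In laboratory mice about 13 days old, an entirely clean floor can leave most pups frozen, even within smelling distance of their mother. If yours do the same, both rearing groups will time out, or the more fearful group will seem less attached.

The fix for laboratory mice is to make the whole floor smell of home. Stir 30 cc of soiled bedding from the litter's own cage into 100 cc of clean corncob and distribute it uniformly. After each pup, throw it out, wash and dry the cage, and put down more of the same blend. Never borrow another litter's bedding.

I can't promise that deer mice need this. The evidence behind the recipe is thin, and rat pups can be tested without it in much longer, 30-minute trials. Try spare pups from several litters with and without the addition, and score immobility as well as arrival. Pups that stay still call for another look at the bedding, whereas pups that walk but arrive late need more time. Once most reach the mother, use those settings for both groups.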